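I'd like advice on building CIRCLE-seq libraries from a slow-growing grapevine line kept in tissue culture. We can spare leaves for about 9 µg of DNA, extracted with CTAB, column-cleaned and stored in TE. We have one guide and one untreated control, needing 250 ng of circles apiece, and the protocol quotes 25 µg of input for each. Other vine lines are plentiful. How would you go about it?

A hundredfold gap between what goes in and what gets used makes me ask how the quoted amount was arrived at. Minimum inputs often record the losses of the developers' equipment as much as the needs of the measurement.

In this case the equipment is a sonicator, which may leave many DNA ends unfit for adapter ligation, though that remains a hypothesis. Taking its losses for granted, you would propagate plantlets until you had 50 µg, possibly several times what you need.

How much DNA ends up as circles can hinge on how you break it, so I would test enzymatic fragmentation before growing anything. It can deliver 250 ng from about 3.5 µg of mouse DNA. Even that is lightly documented, and plant extracts may behave differently.

Rehearse on a plentiful line, extracted the same way. First exchange the TE for EDTA-free buffer, or the fragmentation enzymes will be inhibited. Sample several digestion times, pick the one averaging 300 bp, and take 4 µg through to DNase-resistant circles. If you obtain at least 250 ng, the leaves you can already spare should cover both reactions.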